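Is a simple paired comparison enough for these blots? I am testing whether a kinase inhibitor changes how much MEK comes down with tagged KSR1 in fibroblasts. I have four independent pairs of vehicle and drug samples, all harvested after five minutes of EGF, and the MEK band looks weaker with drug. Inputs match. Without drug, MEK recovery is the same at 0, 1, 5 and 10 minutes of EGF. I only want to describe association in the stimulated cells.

Your flat time course is the deciding detail. When stimulation ejects a partner, as EGF ejects calmodulin from KSR1, an inhibitor can preserve the complex and appear to strengthen binding. EGF leaves your MEK recovery unchanged, so there is no such loss for the drug to prevent.

Go ahead with the paired comparison. Divide each MEK signal by its precipitated KSR1 signal, run a paired t-test on the log ratios, and report the fold change with its confidence interval. A reliable decrease means less MEK associates with KSR1 under your treatment conditions.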